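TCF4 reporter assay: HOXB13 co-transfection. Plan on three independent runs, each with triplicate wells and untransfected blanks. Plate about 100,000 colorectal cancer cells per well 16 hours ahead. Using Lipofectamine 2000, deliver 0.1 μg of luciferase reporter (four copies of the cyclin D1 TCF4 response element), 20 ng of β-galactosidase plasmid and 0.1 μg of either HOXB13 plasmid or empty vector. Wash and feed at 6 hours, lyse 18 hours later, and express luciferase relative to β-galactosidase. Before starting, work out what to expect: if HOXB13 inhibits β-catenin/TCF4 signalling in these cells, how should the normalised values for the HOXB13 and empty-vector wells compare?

I'll trace the signal first. β-catenin bound to TCF4 drives luciferase through the four response elements, while β-galactosidase tracks how much plasmid was delivered and expressed. Most colorectal cancer lines have constitutive signalling through APC or β-catenin mutations, so the empty-vector wells should provide activity to inhibit without added Wnt.

Is 24 hours long enough? HOXB13 and luciferase start accumulating together, so some luciferase will be made before repression takes hold. To hide the effect, that early pool would have to dominate at lysis. Firefly luciferase turns over within hours, however, and HOXB13 should be present for much of the expression period. Co-delivered plasmids also largely enter the same cells, so untransfected cells won't dilute the response.

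I also wonder whether HOXB13 could lower the denominator by slowing growth or repressing the β-galactosidase promoter. General losses in cell number or expression would affect both enzymes and largely cancel. Erasing the result would require a separate suppression of β-galactosidase as strong as the inhibition of TCF4, and nothing here suggests that. Total DNA is matched, the amounts are modest, and the raw β-galactosidase readings would reveal a large shift.

I therefore expect lower normalised luciferase in the HOXB13 wells. After subtracting the untransfected blanks from both readings and setting each run's empty-vector ratio to 1, the HOXB13 ratio should fall consistently below 1, by an amount that depends on how strongly it inhibits the pathway.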